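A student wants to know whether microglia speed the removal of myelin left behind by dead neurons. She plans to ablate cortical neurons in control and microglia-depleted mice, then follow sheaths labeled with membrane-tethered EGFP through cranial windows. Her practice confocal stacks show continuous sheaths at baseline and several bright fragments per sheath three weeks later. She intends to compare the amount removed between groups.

**1. Most people would first total the fragments in each group. Why could that mislead her?**

Fragments can be joined by thin membrane too dim for confocal detection, so totaling them probably overstates removal. If depletion changes how much membrane becomes dim, the groups could appear different despite retaining equal lengths. Dividing by baseline cannot correct this, because the dimming develops afterward.

**2. How should she obtain the lengths for her comparison?**

She should use two-photon excitation at 920 nm at every visit, with power, averaging, and threshold chosen to reveal bridges in pilot sheaths lacking axons. After checking apparent gaps in contrast-enhanced single slices, she should trace bright and dim stretches together. She subtracts only shortened ends and signal-free gaps above the conventional cutoff of about 1.5 µm. Percent removed is 100 × (1 − current length / baseline length).

**3. How large an error does this avoid?**

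Its size is unknown, as the evidence is qualitative and two-photon may miss membrane too. She can estimate it in each group by imaging degenerating and healthy sheaths both ways in one session, looking for a confocal deficit limited to degenerating sheaths.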